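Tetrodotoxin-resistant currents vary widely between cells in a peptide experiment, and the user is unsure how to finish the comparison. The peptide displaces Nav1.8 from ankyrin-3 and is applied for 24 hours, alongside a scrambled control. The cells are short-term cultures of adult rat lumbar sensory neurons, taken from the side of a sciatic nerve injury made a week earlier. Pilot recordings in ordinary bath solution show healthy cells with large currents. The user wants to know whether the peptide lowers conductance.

This kind of peptide can look inert in resting neurons from uninjured tissue, which need cAMP stimulation just before recording to reveal an effect. These neurons come from an injured nerve, so they are already in a responsive state. Go ahead with the ordinary comparison, without adding a stimulant.

1. Estimate the cells needed per group as 16 × (SD/difference)², using the pilot standard deviation and the difference you want to detect. This gives about 80% power for one comparison. Specify the minimum worthwhile effect now.
2. Split each animal's culture between peptide and scramble, so that differences between animals do not masquerade as treatment effects. Treat for 24 hours at a concentration shown to be nontoxic.
3. Select neurons under 30 µm and record in sodium-isolating solutions containing 500 nM tetrodotoxin. Alternate treatments within each day.
4. Hold at −70 mV and deliver 100 ms steps from −60 to +60 mV in 10 mV increments.
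5. Compensate series resistance by 60–80%. Large adult currents produce larger voltage errors, which can add scatter. Estimate the error as peak current multiplied by uncompensated resistance, and apply the same exclusion limit to both groups.
6. Divide peak current by capacitance to obtain Imax. Calculate Gmax = Imax/(Vtest − Vrev), where Vtest is the voltage of that peak and Vrev is the sodium reversal potential for your solutions.
7. Estimate the treatment difference, adjusting for culture. Accept activity if its confidence interval shows a reduction. Reject the preparation if recordings are sound and the interval excludes your minimum effect. Otherwise, repeat.

Neurons from the opposite, uninjured side are not expected to respond, so keep them out of the main comparison. Evidence on effect size is sparse, and thresholds should come from your own recordings.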